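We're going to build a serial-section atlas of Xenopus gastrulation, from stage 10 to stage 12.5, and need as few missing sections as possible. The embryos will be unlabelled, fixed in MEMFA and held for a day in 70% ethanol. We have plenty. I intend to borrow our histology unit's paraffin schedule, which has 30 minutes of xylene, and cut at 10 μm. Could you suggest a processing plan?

Plan on overnight xylene. Short baths are meant to avoid brittleness, but experience at the microtome is that these yolk-rich embryos section better after long clearing, by an unmeasured margin.

Give them one hour in absolute ethanol, one in absolute isopropanol, 12–16 hours in pure xylene at room temperature, and one hour in paraffin at 65°C.

First split one dehydrated batch between 30 minutes and overnight, with several embryos each and all else identical. Count intact sections per embryo blind, and build the atlas with the overnight schedule if it gives more.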